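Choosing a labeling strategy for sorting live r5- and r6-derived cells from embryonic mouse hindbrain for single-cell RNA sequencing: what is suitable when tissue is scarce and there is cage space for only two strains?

I'd cross a MafB-Cre male to homozygous Ai14 females. One cross labels both segments, and tdTomato is bright enough to pick embryos and sort without staining. Avoid the Hoxa3-Cre transgene, which misses caudal r6 and would leave those cells out of your dataset, and Hoxa3 knock-in drivers, which also label more caudal tissue. Check r6 coverage in a pilot litter. MafB is also expressed in microglia and some differentiated neurons, so collect early if you can, filter out microglia during analysis, and check neuronal clusters against their Hox profiles.

Pool positive hindbrains, trimming away surrounding tissue to exclude labeled neural crest. Digest with papain and DNase for about 15 to 20 minutes at 37°C, then sort DAPI-negative, tdTomato-positive cells through a 100 µm nozzle into a small volume in BSA-coated tubes. Use negative littermates to set gates.

For only a few thousand cells or fewer, sort into plates for Smart-seq rather than using droplets. If distinguishing r5 matters more than capturing r6, use Egr2-Cre and cut away r3.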